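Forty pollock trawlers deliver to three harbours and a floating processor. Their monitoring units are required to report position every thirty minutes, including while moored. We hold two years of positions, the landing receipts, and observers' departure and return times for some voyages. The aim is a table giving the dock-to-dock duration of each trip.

A track records a port call only if the unit transmits during it. Despite the rules, roughly one trip in eight can lack an in-port record at one end. Polygons then mistime trips or merge them, sometimes more than doubling a duration.

Consider what a silence must contain. A vessel vanishes at time t1, distance d1 from port, and reappears at t2, distance d2 away. At transit speed v, visiting takes (d1 + d2)/v of travel, leaving

spare time = (t2 − t1) − (d1 + d2)/v.

Arrival is therefore about t1 + d1/v and departure about t2 − d2/v. For a ten-hour gap, distances of 4 and 5 nautical miles and a speed of 9 knots, nine hours are spare. Splitting at the midpoint would count them as sea time, while flagging would leave them unresolved.

The procedure follows.

1. Tabulate gaps by location and remove positions implying over 14 knots. If gaps near ports are negligible, polygons suffice for splitting.
2. Give each port and the processor a 10-nautical-mile zone, shrinking it where vessels fish or pass. Mark provisional crossings.
3. Split wherever a vessel disappears inbound and reappears outbound with spare time for a stop. Spare time only makes stopping possible, so tune thresholds per port against known trips, also using speed near exposed ports.
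4. Match receipts by vessel, dates and fishing area. If the named port requires an impossible speed, use the port nearest the last position.
5. Extend trips to the dock. Add distance divided by speed for small zones. For large ones, add mean dock-to-boundary times from gap-free tracks, by port and direction. Otherwise a 10-mile zone loses about an hour and a half at each end.
6. Drop trips of about four records or fewer, which usually reflect repeated crossings.

Compare with observers, allowing two reporting intervals, and plot disagreements, since handwritten times also err. Inspect long trips, especially those with gaps over four hours. Trips under about 200 minutes cannot be timed reliably.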